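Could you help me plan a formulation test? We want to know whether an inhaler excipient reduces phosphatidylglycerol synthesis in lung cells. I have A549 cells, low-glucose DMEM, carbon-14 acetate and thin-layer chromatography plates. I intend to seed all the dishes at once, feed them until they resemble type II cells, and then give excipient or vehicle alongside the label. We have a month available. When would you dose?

Most people would wait three weeks for growth arrest and lipid stores. By then, however, unpassaged cultures are deteriorating, and even your vehicle controls would make too little phosphatidylglycerol to reveal inhibition. Dose early instead. Plate roughly 3,000 cells per square centimetre. On day 2, add excipient or vehicle in serum-free medium with 0.5 µCi/mL acetate. Extract on day 4, separate the lipids, and compare phosphatidylglycerol counts per milligram of protein, checking survival in unlabelled wells. Should you also want secretion, label another set from day 5 to day 7.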